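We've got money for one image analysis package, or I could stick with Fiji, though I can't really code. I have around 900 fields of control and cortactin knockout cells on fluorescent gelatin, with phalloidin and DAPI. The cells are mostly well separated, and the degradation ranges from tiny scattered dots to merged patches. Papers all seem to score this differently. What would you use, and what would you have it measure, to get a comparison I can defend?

I'd keep the money and use CellProfiler, which is free, needs no coding and handles 900 fields comfortably. Well separated cells with DAPI and phalloidin are an easy segmentation job, and the saved pipeline documents exactly what you did. Fiji's macro recorder is a reasonable alternative if someone can help with the batch loop. If thresholding struggles, try ilastik for the holes or Cellpose for the outlines, both also free.

Make your primary measure degraded area per cell, divided by cell area. Area treats dots and merged patches consistently, whereas spot counts can fall as degradation increases and holes fuse. Report absolute degraded area and cell area too, because cortactin loss can change spreading. Add the percentage of cells that degrade, using a cutoff fixed beforehand, to distinguish fewer active cells from less activity in each.

In the pipeline, correct the gelatin channel for uneven illumination and normalise it to intact gelatin. Identify nuclei from DAPI, grow cell outlines from them using phalloidin, and discard cells touching the border. Then invert the gelatin image, detect holes and measure their area within each cell. Start with a threshold around 70 to 80% of intact intensity and a minimum size of a few pixels, checking that tiny dots survive and a coverslip incubated without cells scores near zero. Avoid automatic thresholds calculated per image, which invent holes in undegraded fields.

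Dots away from cells can be real degradation by released proteases, and cortactin loss may alter secretion. If they exceed that blank, report them separately per cell-free area (masking border cells too), at matched cell density and incubation time. They could also be footprints, so track live cells on the same gelatin before crediting secretion. If cells have left obvious trails, add total degraded area per field divided by the number of nuclei.

Tune on about 20 fields spanning both genotypes and all experiments, with identities hidden, then lock the settings. Save overlays and inspect a random sample. Rerunning with a slightly higher and lower threshold is an easy way to show that your conclusion doesn't depend on it.

For statistics, n is the number of independent experiments, ideally at least three. Plot individual cells with experiment means overlaid, and compare those means paired by experiment, since treating each cell as a replicate greatly overstates significance.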